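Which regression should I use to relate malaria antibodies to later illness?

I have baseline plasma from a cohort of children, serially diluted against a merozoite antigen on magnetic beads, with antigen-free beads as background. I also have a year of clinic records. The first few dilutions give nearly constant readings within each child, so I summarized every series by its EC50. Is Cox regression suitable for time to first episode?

Cox regression is reasonable, but check your predictor first. Constant readings within a child do not imply a ceiling shared between children. Plateaus can lie orders of magnitude apart, and EC50 ignores that difference, potentially scrambling antibody rankings and obscuring an association.

Graph everyone in original fluorescence units. Where heights vary substantially, subtract background, calculate the area under each curve across the same log-dilution interval, and use that as your predictor. Support for this choice is limited, so verify it against another quantitative antibody assay before looking at illness outcomes.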